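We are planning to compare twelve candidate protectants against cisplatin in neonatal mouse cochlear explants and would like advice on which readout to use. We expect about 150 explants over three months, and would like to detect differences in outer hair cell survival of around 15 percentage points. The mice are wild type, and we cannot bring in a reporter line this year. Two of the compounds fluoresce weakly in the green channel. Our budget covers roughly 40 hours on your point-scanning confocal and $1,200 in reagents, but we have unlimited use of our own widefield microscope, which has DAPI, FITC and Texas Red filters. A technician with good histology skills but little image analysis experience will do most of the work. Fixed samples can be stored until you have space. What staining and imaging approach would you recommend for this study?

I would stain for myosin VIIa in the Texas Red channel and count manually on your widefield microscope. Neonatal explants are thin enough for this, and leaving green unused avoids your fluorescent compounds. Phalloidin alone would be cheaper, but cisplatin can leave bundles with no cell body beneath them, modestly inflating survival.

Fix in 4% paraformaldehyde for 20 to 30 minutes, then block in 5% serum with 0.3% Triton. Use rabbit anti-myosin VIIa at about 1:400 overnight at 4°C, followed by Alexa Fluor 594 anti-rabbit at 1:500 and DAPI. With 50 to 100 µL per explant, this should fit your budget.

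Take short stacks at 20x or 40x in 2 µm steps. Have your technician count coded images with Fiji's Cell Counter, scoring outer hair cells with intact nuclei in three 200 µm lengths at fixed cochlear positions.

First, pilot about ten explants on both microscopes, including damaged ones and both fluorescent compounds. If counts agree within about five points, reserve the confocal for ambiguous samples and hits. Otherwise, use it for one middle-turn region per explant, as your allowance gives only about 15 minutes each. DAB staining with brightfield counting is a good fallback if background fluorescence interferes.

Replication is your tighter limit. About ten explants per group will detect 15 points only if the standard deviation is around 11 or less, before correcting for twelve comparisons. I would screen at six per compound, with untreated and cisplatin-only controls in every litter, then confirm the best three with the remainder. For those, add far-red phalloidin on the confocal and count cells as intact only if they have both a bundle and a body.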